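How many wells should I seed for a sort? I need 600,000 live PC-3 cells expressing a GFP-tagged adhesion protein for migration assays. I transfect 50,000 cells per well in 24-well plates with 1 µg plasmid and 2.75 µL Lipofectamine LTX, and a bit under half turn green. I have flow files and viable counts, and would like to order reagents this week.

The usual calculation divides your target by current yield, but that locks in a DNA dose probably well past the optimum. PC-3 senses foreign DNA, and its defenses may suppress expression. Tenfold less plasmid can make roughly two thirds of cells positive.

Evidence across constructs is thin, so first compare 1, 0.5, 0.25, 0.1 and 0.05 µg, keeping LTX at 2.75 µL and adding no carrier DNA. Choose the lowest dose that maximizes viable count × positive fraction. Then divide 600,000 by that per-well yield, allowing extra for sorting losses.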